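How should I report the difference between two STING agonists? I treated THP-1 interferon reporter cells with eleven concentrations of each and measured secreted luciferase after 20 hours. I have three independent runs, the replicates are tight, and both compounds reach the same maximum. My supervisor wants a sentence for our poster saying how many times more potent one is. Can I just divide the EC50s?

With an accumulating signal, a slow agonist's EC50 can keep falling after a fast one's has settled, so their ratio can move tenfold or more. Clean curves won't reveal this.

Repeat the full curves at 8 and 24 hours, with dilutions allowing for a 100-fold shift. Test across runs whether the log ratio changes. Also compare onset by following STING phosphorylation at each compound's EC80, noting when you defined that dose. If the ratio moves, report each value with its time. Meanwhile, write "at 20 hours" and say the gap could be very different at other times.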